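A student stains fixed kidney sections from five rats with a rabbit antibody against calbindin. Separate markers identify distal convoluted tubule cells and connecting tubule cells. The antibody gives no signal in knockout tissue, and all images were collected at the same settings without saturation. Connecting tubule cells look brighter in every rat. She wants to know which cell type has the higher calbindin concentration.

**1. Most people would first compare the mean brightness of the two types. Why is that insufficient?**

The knockout control shows that the signal comes from calbindin. It does not show that the antibody detects the same fraction of calbindin in both types. Fixation, bound calcium or partner proteins could hide the epitope more in one type, even reversing their order. That bias would recur in every rat and survive normalization or ranking. Evidence for such discrepancies is limited and their frequency is unknown, so she should check her own tissue.

**2. How should she check?**

She should co-stain sections from several rats with a second calbindin antibody from another host, preferably against a different epitope. She should titrate both, run each alone to detect competition, and swap fluorophores to exclude channel effects.

Using masks drawn from the segment markers, she measures both background-subtracted mean intensities, A and B. For each cell clearly above background, she calculates:

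d = log2(A/median A) − log2(B/median B)

Medians are taken within each field, which should contain both types. She plots d against cell type and size, with rats as the replicates for confidence intervals. A gap of one unit between types means a twofold disagreement about their relative levels. A high overall correlation is no substitute, because it can conceal a discordant minority.

Finally, she groups cells as low, medium or high with each antibody separately, cross-tabulates the groups and repeats the segment comparison.

**3. What may she conclude?**

She can accept a difference if both antibodies give the same direction and their disagreement is small beside it, although this does not prove that brightness is proportional to concentration. If they conflict, she should neither average them nor trust the brighter one. She needs independent evidence, such as mass spectrometry of sorted cells. Until then, she should name the antibody, report that distal convoluted tubule cells were less intensely labeled with it, and state that this may reflect detection rather than abundance.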